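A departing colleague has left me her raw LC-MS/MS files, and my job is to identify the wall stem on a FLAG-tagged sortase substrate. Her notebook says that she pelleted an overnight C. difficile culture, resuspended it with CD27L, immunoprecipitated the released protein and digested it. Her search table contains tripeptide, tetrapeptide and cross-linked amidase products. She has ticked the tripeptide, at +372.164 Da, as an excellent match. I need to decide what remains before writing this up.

What does her tick establish? It gives me a composition of one Ala, one Glu and one mDAP. Her table assumes that L-Ala stays on, but she digested intact cells, and CD27L release under those conditions can leave stems starting at D-Glu. Her tripeptide is therefore more likely positions 2–4, with alanine at the far end.

I'll repeat the search with position 1 optional on every stem, including both halves of dimers. Counting from the peptide that ends at the sorting threonine, I particularly want +301.127, +358.149 and +673.292 Da. The first two contain no alanine and would back up trimming.

Most of my effort belongs in the +372.164 spectra. I need Glu leaving (129.043 Da) while alanine stays, y ions at +243.122 Da, and C-terminal alanine leaving as 89.048 Da. Her assignment predicts losses of 71.037 and 200.080 Da instead. Several ions must agree, and I must exclude ordinary fragments of the protein.

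I won't claim that CD27L made the cut. Testing that would take purified walls without cellular enzymes.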